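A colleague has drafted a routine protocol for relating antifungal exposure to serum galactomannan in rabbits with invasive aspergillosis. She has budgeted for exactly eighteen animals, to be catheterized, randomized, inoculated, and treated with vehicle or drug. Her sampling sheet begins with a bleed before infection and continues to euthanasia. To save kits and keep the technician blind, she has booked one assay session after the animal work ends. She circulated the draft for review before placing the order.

Assay and read the baseline sera before any rabbit is allocated or inoculated. Some uninfected rabbits have a high galactomannan index that stays high. They look like treatment failures, understating efficacy and tending to inflate the exposure target. Baseline subtraction cannot reliably rescue them, especially near assay saturation, and finding them at the end leaves gaps in small groups.

1. Arrange reserves. Enrolling N animals takes N/(1 − p) on average when a fraction p fail. If a third fail, eighteen requires 27, or 32 for about 90% assurance. The frequency is poorly known, the cause is unidentified, and screening has not been formally tested, so estimate p from a first batch before buying many extras.
2. Test during acclimatization, ahead of surgery. Prespecify the cutoff, beginning at 0.5 and checking it against uninfected animals. Confirm positives on fresh serum and replace persistent ones.
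3. Retest within a day before inoculation, and wait for the results before randomizing. Investigate feed, bedding, fluids, and antibiotics if any are positive.
4. Bleed before the first dose, every one to two days, and at euthanasia. These tubes can wait for the blinded session. Positivity arising after inoculation does not justify exclusion.
5. Should a baseline-positive rabbit be dosed anyway, drop its index data but retain its drug concentrations. Decide blind to treatment and report exclusions by group.
6. Use a linked pharmacokinetic-pharmacodynamic model to estimate exposure, final index, and area under the index curve. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is untreated response, Emax maximal reduction, X exposure, X50 half-maximal exposure, and H slope. Select the exposure measure by dose fractionation, and benchmark against a licensed drug at human exposures.
7. Verify that controls start low and rise. Check baseline and lung findings before calling a flat, high profile a failure, and refit with excluded animals restored to show their influence.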